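Adding 1 mM glycerol-3-phosphate to a yeast plate can reveal a phosphate transporter that otherwise seems inactive. The supplement supports basal growth, letting a small contribution show. Without it, the transporter probably has to satisfy the cell's whole need. An assay can thus set a harder test than the question we meant to ask.

**Worked case**

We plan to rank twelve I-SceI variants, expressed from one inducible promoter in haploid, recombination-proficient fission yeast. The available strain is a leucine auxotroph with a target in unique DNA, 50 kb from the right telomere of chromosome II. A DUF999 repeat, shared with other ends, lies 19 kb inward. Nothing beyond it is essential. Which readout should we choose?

A growth readout would again ask for more than the activity itself, and candidates that miss the extra hurdle get scored as inactive. The transporter must apparently sustain a cell, and the nuclease must kill one. Even our best variant would fail that test, because nearly every cell repairs a break here. The outer fragment is lost, degradation reaches the repeat, and recombination furnishes a new end that lacks the target.

Unlike the transporter problem, this one hides strong activity too, so greater sensitivity will not help. We need a different consequence of cutting.

Insert a marker on the telomere side of the target. Induce without selection for it, recover colonies on noninducing medium, and replica-plate. Rank variants by the fraction losing the marker above uninduced background, using PCR to exclude silencing. Validate the ranking against directly measured cutting. If several variants reach the ceiling, shorten induction, since an optimised enzyme can cut most sites within 40 minutes.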